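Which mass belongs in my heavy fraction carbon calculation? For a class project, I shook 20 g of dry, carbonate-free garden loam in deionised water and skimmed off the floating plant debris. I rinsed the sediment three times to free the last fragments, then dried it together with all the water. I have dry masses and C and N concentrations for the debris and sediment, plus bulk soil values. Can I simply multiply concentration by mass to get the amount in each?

Data like yours arise when a liquid divides soil into floating and sinking material, and each part is dried, weighed and combusted. What ends up in the dish depends on which liquid was used.

With sodium iodide or sodium polytungstate, the sediment becomes saturated with sodium. Rinsing away the salt then mobilises organic matter, which leaves with the discarded washings. Such pellets are best dried unwashed and weighed with their salt.

You used deionised water, so you added no sodium and have no reagent residue. Anything that dissolved also stayed in the sample when you evaporated the water. Your rinses are fine, and the ordinary calculation applies.

For each fraction, multiply its C concentration in g/kg by its dry mass in grams and divide by 20 g. This gives g C per kg soil. Add the two pools, divide by the bulk concentration and multiply by 100 for percentage recovery, then repeat for N. State that you separated in water, since your sediment includes plant debris that a denser liquid would float.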